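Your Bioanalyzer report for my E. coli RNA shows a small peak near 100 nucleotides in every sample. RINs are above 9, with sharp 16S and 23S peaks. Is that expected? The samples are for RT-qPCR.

Yes, that's expected. A small peak around 100 nucleotides is the normal small RNA fraction, mainly tRNAs of roughly 75 to 90 nucleotides and 5S rRNA of about 120, which often run together on a total RNA chip. Its size depends mostly on the extraction method, since phenol preparations retain these RNAs while standard silica columns lose much of what is below 200 nucleotides. Degradation would show up as shrinking rRNA peaks and a raised, spread-out baseline. With sharp 16S and 23S peaks and RINs above 9, your RNA is in good shape for RT-qPCR and needs no extra cleanup for this peak.

The trace can't rule out genomic DNA, which matters because E. coli amplicons are the same from DNA and cDNA. Treat with DNase if you haven't already, and run a no-RT control for each sample. You want it to be negative or at least five cycles later than the matching cDNA, and preferably ten. If it is closer than that, repeat the DNase treatment.

For reverse transcription, use the same amount of RNA from every sample, typically 500 ng to 1 µg per 20 µl reaction. Prime with random hexamers or gene-specific primers, because oligo(dT) is unsuitable for bacterial mRNA. Diluting the cDNA 1:10 and using 2 µl per qPCR is a good starting point, and I'd normalize to two or three reference genes that you have checked are stable under your conditions.

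If any of your targets are small regulatory RNAs, check that your extraction method is meant to retain them, as recovery from standard columns can be low and uneven. Otherwise, store the RNA in aliquots at −80°C and go ahead.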